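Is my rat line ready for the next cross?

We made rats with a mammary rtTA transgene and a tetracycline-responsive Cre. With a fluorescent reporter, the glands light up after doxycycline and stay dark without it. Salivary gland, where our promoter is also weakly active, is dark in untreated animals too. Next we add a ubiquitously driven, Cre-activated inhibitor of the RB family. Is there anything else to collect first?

Yes, collect organs your mutation could damage, including thymus and pituitary, especially from never-treated rats. Cre can act outside the promoter's territory. Pax8rtTA;TetOCre mice recombine in thymic epithelium without doxycycline despite clean oviducts, and adding RB family inactivation causes lethal thymic enlargement. Whether your rats leak similarly is unknown, so co-stain thymus for keratin and count the labeled share of epithelial cells. If you find labeling, pilot the inhibitor cross with and without doxycycline through your endpoint, checking breathing, thymus weight, and histology against Cre-negative littermates.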